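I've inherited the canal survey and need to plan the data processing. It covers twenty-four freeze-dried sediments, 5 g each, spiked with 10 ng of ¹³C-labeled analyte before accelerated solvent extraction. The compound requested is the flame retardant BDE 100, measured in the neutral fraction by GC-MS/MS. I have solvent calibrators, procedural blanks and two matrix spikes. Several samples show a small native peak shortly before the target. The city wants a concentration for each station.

I should integrate only the BDE 100 peak and use the ordinary ratio to its label.

The earlier peak did make me think of 6'-OH-BDE 100. That compound and its label both convert to an unidentified OH-pentaBDE, especially during accelerated solvent extraction, and the product runs just ahead of the parent on reversed-phase LC. For that job I would locate both peaks from the label and add their areas in each channel. This request, however, is for BDE 100 itself, which has no hydroxyl group and holds up well under normal extraction conditions. Other pentabrominated congeners share its transitions, so including a neighbor would just inflate my answer.

Here is my plan.

1. I'll find labeled BDE 100 in each injection and use its retention time as the reference, allowing for any drift through the sequence.
2. I'll accept the native peak if it coelutes with the label and its confirmation ratio is within our tolerance. The small earlier peak stays outside the integration limits.
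3. I'll calculate R = native area/labeled area for every calibrator, blank and sample, using one peak per channel.
4. I'll fit the calibrators to R = a × (native/labeled concentration ratio) + b and make sure the samples fall within that range.
5. I'll calculate C = [(R − b)/a] × M/W. With M at 10 ng of label and W at 5 g of dry sediment, the final multiplier is 2 ng/g.
6. I'll examine the blanks, since laboratory dust can carry PBDEs, and compare label and matrix spike recoveries with our usual limits.

Then the city gets its table of dry-weight concentrations, with recoveries attached and any values below the quantitation limit marked. The existing processing settings will do.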